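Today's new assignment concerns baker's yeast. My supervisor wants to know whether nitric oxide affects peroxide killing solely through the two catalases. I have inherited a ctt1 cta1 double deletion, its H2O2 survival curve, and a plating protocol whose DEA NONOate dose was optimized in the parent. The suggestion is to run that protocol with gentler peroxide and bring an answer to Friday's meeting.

A quick run could have me announcing that the catalases are the only targets when two other effects had simply cancelled. In E. coli, NO sensitizes by stopping respiration, and that takes very little donor. Larger amounts pay off by inhibiting catalase, but they also protect, possibly by binding iron. If yeast behaves similarly, the parent's dose would bring my mutant extra protection with no extra sensitization.

So the donor has to come down along with the peroxide. I'll use the oxygen electrode to find the least donor that stops respiration in our medium, since pH and gas loss change NO exposure. That dose gets priority. I'll add 2.5 and 5 times that amount, the inherited dose and zero, each against no peroxide and three levels around growth arrest.

For every pair, I'll divide combined survival by the product of the single-treatment surviving fractions and take log10. Negative means sensitization, and positive means protection.

I don't know that yeast shows this reversal, and the dose curve will be my check. I'll report no detectable additional target only if no pairing sensitizes.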